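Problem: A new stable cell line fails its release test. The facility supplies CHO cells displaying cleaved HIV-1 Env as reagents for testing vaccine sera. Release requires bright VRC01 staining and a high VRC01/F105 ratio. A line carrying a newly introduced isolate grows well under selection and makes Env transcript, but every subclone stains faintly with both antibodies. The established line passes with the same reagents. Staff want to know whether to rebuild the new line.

Fluorescence reflects both how much Env a cell displays and how easily the antibody reaches its epitope. Glycan 197 can obstruct the CD4 binding site enough that abundant, cleaved Env fails both release criteria, even for a VRC01-sensitive isolate.

Before rebuilding, stain with 2G12 and PGT121. A strong signal from either establishes surface expression. Titrate PGT151 and the non-neutralizing antibodies F105, b6 and 39F, subtract parental-cell fluorescence, and normalize each to the similarly corrected expression signal. Derive acceptance limits from cleaved and uncleaved controls using that marker.

Keep subclones combining strong PGT151 with weak non-neutralizing binding, however faint VRC01 remains. Reject strong non-neutralizing binders. Hold those that express Env but bind neither group.

For kept and held cells, check that the matching cleavage-defective Env binds more non-neutralizing antibody at equal expression. Support for this approach is limited to closely related clade B Envs, so validate your line by immunoprecipitating plasma membrane Env with a cleavage-independent antibody. Release it if gp120 predominates, with an uncleaved control marking gp160.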